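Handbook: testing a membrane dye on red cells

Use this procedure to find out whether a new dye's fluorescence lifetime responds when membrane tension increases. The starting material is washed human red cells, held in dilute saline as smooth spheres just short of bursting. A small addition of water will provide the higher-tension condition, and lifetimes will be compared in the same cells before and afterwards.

1. Consider whether water will stretch this membrane. Neutrophil-like HL-60 cells can swell about twofold without a detectable sustained increase in tether force. Findings vary between labs, so work on those cells needs its own volume and force measurements against a sham. Red cells on the verge of bursting have exhausted their spare membrane, and further swelling does raise their tension.

2. Stain the cells and record baseline lifetimes at a fixed temperature, because temperature also affects membrane dyes.

3. Add water containing the same dye concentration in very small steps, mixing gently. The bilayer tolerates only a few percent of area stretch, so a large step will burst the cells.

4. Give a second chamber matching additions of the starting saline with dye. This reveals changes due to handling or illumination.

5. Image promptly and exclude cells that lose their haemoglobin, since rupture releases tension.

6. Subtract the control chamber's mean lifetime change from that of the diluted chamber. Report the intact, further-swollen cells as the higher-tension condition, with no tether pulling required.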